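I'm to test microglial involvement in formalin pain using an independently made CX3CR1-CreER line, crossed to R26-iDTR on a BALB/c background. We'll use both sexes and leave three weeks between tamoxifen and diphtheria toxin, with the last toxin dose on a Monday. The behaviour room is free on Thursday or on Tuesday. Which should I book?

My only definition of the doomed cells is a marker, and other lineages wearing it will share their fate unnoticed. Discarding CD45-positive cells from blood as leukocytes also loses some tumour cells, which probably picked up the protein from vesicles.

My likely bystanders are dorsal root ganglion macrophages. They can promote pain, so losing them could make microglia look too important.

In the established line, three weeks doesn't protect them, but their numbers return by day 3, ahead of spinal microglia. Tuesday would probably mix both losses, so I'll book Thursday. That's provisional for our line, pending pilot counts before toxin and on days 2, 3 and 4. Since a drop restricted to the second phase can't identify the missing cells, I'll also stain cord, ganglia and paw skin from the tested mice.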